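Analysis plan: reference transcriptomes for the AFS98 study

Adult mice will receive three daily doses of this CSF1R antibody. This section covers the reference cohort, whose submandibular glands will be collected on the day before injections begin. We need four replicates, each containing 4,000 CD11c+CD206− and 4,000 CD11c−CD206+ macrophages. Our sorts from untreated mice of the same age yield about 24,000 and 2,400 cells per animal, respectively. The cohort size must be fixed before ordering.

Brief CSF1R blockade can deplete macrophage subsets unequally, so untreated yields cannot tell us which will limit a sort after dosing. Labs disagree on CD206+ cell survival, and any dosed cohort needs its own pilot counts.

The reference glands, however, are collected before any antibody is given, so our ordinary yields apply directly. We will size each pool on the rarer subset, with a safety factor of 1.5. This gives 4,000 × 1.5 ÷ 2,400 = 2.5, rounded up to three mice per replicate. We will order twelve.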